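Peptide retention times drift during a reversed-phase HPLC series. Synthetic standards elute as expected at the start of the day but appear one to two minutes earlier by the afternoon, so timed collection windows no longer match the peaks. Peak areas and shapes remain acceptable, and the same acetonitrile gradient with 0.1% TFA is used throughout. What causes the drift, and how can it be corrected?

The likeliest cause is the column warming during the day, since peptides generally elute earlier at higher temperatures. Hold it in an oven at 30 to 35 °C, allow 30 minutes to stabilise, and reset the collection windows. Without an oven, use a water jacket, or insulate the column and keep it away from sunlight and instrument exhausts.

If the drift persists at constant temperature, check these in order:

1. Re-equilibration may be too short. The first run follows a long equilibration, whereas later runs may start with residual acetonitrile on the column. This usually produces a step after the first injection. Allow 10 to 15 column volumes plus the system dwell volume, begin with a blank gradient, and keep injection intervals constant.

2. The mobile phase may be changing. Loss of TFA weakens ion pairing and reduces retention. Prepare solvents daily, cap the bottles with inlet valves, and avoid continuous helium sparging.

3. Sample material may be accumulating on the column, especially if pressure rises and washing restores retention. Add a five minute wash at 90% acetonitrile to each run, fit a guard column, and clean crude extracts on C18 cartridges.

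4. The pump may be delivering the wrong mixture. Purge both channels, measure the flow, and run a gradient step test with 0.1% acetone in solvent B and the column removed.

The quickest way to distinguish these is to log temperature and pressure with each standard. Retention and pressure falling together point to warming, which also lowers solvent viscosity. Otherwise, rerun the afternoon standard after a long equilibration, then with fresh solvents, then after a wash, and see which restores it.

Meanwhile, run a standard every four or five samples and collect half-minute fractions across a wider window, or trigger collection by UV if the peaks are visible. If fractions are going into a sensitive assay, run a blank after each standard to check for carryover.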